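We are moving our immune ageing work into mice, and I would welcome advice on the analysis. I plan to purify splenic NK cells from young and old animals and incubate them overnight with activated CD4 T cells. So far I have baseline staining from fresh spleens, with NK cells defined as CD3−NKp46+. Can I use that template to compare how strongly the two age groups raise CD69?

A quick comparison could mistake unequal cell loss for an effect of age. Human NK cells can gain CD3 and dim CD4 staining beside activated T cells, so excluding those markers removes real NK cells, probably the ones that made contact. That evidence is limited, and mice need their own check. Label your purified NK cells with CFSE before mixing, starting at 5 µM for 10–15 minutes at room temperature, then quench and wash. Read CD69 on live, dye-positive singlets, and measure what your template would discard at each age.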